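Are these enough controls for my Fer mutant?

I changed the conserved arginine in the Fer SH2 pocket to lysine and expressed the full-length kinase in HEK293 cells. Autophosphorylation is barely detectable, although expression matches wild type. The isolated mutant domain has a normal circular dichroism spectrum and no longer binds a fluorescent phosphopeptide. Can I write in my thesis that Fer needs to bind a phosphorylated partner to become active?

Best answer: A normal circular dichroism spectrum reports overall secondary structure and can miss local surface changes. In Fer's relative Fes, the SH2 domain activates the kinase through direct contact, and a pocket substitution can perturb that surface with no ligand present. Your mutant might therefore have two defects. The evidence for this is narrow, so check your own protein.

Make both SH2 domains with ¹⁵N labelling and collect ¹H-¹⁵N HSQC spectra without peptide, matching pH, salt, temperature and concentration. For each assigned amide, compute Δδ = √[ΔδH² + (0.14 × ΔδN)²]. Take the barely moving peaks as background, and flag anything about two standard deviations above it, plus peaks that disappear.

Then comes the decisive part: locate those residues on an active-state model. If they all surround the pocket, your interpretation gains support. If some contact the kinase domain, screen other substitutions or see whether phosphopeptide stimulates purified wild-type Fer. Meanwhile, write that activity needs an intact pocket, which appears coupled to the interface. Shifts alone don't establish a weakened contact.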